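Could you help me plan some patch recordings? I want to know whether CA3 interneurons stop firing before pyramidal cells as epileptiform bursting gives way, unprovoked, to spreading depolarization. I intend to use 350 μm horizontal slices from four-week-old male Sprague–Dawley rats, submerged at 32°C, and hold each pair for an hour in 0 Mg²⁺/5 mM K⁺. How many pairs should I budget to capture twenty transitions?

A transition gets recorded only when the slice produces spreading depolarization (SD) while you hold the cells, and that depends largely on species and chamber. Even perfused on both faces, slices from these rats give seizure-like events but little or no SD. Young C57BL/6 mouse slices reach SD within an hour about 80% of the time with flow above and below, against about 20% with flow above only. Expect usually one event, unpredictably timed. Switch to four-week-old mice and dual flow, and budget roughly 25 hour-long pairs, one per slice, plus extras for lost seals.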